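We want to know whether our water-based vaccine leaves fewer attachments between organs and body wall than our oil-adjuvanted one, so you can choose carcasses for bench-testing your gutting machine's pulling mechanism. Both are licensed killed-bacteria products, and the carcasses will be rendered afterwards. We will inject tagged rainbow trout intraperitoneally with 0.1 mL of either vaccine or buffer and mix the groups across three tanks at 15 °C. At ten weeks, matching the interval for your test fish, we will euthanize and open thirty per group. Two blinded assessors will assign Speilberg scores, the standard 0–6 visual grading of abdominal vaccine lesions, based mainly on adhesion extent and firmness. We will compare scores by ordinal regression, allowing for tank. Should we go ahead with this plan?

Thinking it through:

Ten weeks at 15 °C is about 1,050 degree-days, which gives adhesions ample time to form. Oil persists in the abdomen and sustains inflammation for months, whereas a water-based product clears much sooner. The lesions could still grow or regress afterwards, but that would matter only if the machine were tested on fish held for a different interval, and you have matched the two.

The Speilberg score combines extent and firmness, so it does not strictly count attachments. However, the resistance a pulling mechanism meets depends roughly on the attached area multiplied by its strength, which makes that combination well suited to choosing carcasses. Pigment can influence a grade without adding resistance, but adhesions dominate the scale. Visible oil residue might also reveal the treatment to an assessor, though that is more likely to tip a borderline call than to turn a flimsy strand into a firm attachment.

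As for numbers, if scores vary within a group with a standard deviation of about one grade, thirty fish per group gives a standard error for the difference of the square root of two thirtieths, or about 0.26. You would therefore have a good chance of detecting a gap of three quarters of a grade. Water-based vaccines generally score near zero or one and oil-based ones nearer two, so the likely gap is within reach. A much smaller one would hardly affect your choice of carcasses, and ordinal regression handles the uneven steps between grades.

Tank differences should also have little effect. Half a degree of extra warmth adds only 35 degree-days, about three percent, and all three groups in that tank would share it. Killed bacteria cannot multiply and spread between fish, so mixing will not blur the treatments, while the buffer group shows what the injection itself causes.

I am confident that this design measures the property you need, at the right time and with enough fish. Go ahead as planned.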